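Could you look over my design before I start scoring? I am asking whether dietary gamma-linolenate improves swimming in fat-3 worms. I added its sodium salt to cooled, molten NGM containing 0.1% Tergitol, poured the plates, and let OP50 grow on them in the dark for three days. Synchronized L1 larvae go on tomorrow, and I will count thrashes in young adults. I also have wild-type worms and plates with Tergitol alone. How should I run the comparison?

Go ahead with the plates you have. The chemical form of a supplement becomes a worry when it is mixed into the bacterial suspension just before seeding. Given that way, a free fatty acid, and probably its salt, can fail where the methyl ester rescues. You cast the salt into agar with detergent and grew the lawn on it. That is a separate, established route, in which the bacteria incorporate the fatty acid as they grow, so you have no reason to change reagents.

1. Put mutant and wild-type larvae on both supplemented and detergent-only plates, and keep them together in the dark at one temperature.
2. Match the adults by developmental stage, since the mutants may grow more slowly.
3. Transfer each worm to buffer, allow a fixed settling time, and count thrashes without knowing its treatment.
4. Repeat with independently prepared plates, treating each batch as a replicate.
5. Report the difference between supplemented and control mutants with a confidence interval, using wild type to judge how complete the recovery is.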